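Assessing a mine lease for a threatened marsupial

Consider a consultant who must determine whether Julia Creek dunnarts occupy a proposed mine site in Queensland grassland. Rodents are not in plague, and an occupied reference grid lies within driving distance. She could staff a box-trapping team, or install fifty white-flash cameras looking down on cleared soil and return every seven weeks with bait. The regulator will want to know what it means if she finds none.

Use box traps, and judge any empty result by this dunnart's own detection rate. Infrequently rebaited cameras of this kind can confirm it only around a tenth as often per night, or a little under half as often if every ambiguous image is accepted. They nevertheless outdo traps for planigales and long-haired rats, which makes a weak survey look convincing.

Why should the ranking reverse? The best guess is that each species responds in its own way to each device. Does this one dislike flashes or open soil? It might, although bait age and season are also candidates for part of the gap.

The figures apply to one park, and agreement between labs is incomplete, so begin by checking on the reference grid. Run the two devices in short alternating blocks with equally fresh bait. Treat photographs as separate events after ten-minute gaps, and analyse ambiguous ones under both identifications. For each device, divide independent dunnart detections by working trap-nights to estimate p.

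The chance of at least one detection in n trap-nights is P = 1 − (1 − p)^n, and a desired chance C requires ln(1 − C)/ln(1 − p) trap-nights. If p were 0.002, for example, a 95% chance would take about 1,500. Redo the calculation at the Poisson confidence limits of the count. Because it assumes steady, independent detection, it can flatter a survey when the count includes recaptures or the lease is more sparsely populated.

One suitable layout places 100 traps at 50 m intervals for seven nights in the cool, dry season. Mix 980 g of peanut butter with 250 g of raw bacon, and renew it about every four days. Even a complete session can miss the species.

Unless the reference grid favours cameras, the consultant should therefore book several trapping sessions, report P beside any blank, and declare the assessment inconclusive for as long as P remains low.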